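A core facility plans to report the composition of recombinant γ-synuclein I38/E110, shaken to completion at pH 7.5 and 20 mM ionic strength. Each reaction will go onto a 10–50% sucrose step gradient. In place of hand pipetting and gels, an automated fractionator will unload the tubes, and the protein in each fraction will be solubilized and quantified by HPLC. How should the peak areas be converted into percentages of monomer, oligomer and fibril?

Start from what contributes to each peak. Call the monomer share M, the oligomer share O and the pelletable share P, so that M + O + P = 1.

The top of the gradient supplies M. The 50% layer, however, receives both fibrils and oligomers in this reaction. The oligomers may be unusually dense, or their size and shape may be enough to take them there over several hours. HPLC therefore reports a sum, and reading it as fibril wrongly includes about a third of the protein.

Solving for the parts requires another measurement. These oligomers stay suspended during a brief spin in plain buffer, while fibrils pellet. That difference gives the procedure.

1. Keep an unspun aliquot as the total. Centrifuge the remainder in buffer at 100,000g for 30 minutes.
2. Divide the amount of supernatant protein by the amount spun to obtain s. Then P = 1 − s, covering fibrils and any other large aggregates. Since s = M + O, it cannot be read as monomer.
3. Transfer the supernatant immediately to a 10–50% (w/v) sucrose step gradient and run it at 113,000g for 4 hours, with fresh monomer and preformed fibrils in companion tubes.
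4. Quantify all fractions and compare their sum with the load. Let m be the share of recovered protein at 10% sucrose or less.
5. The monomer estimate follows as M = s × m, and subtraction leaves O = s × (1 − m).

The last equation assumes that short fibril fragments have not stayed in suspension, so inspect the supernatant's 50% fraction by negative-stain electron microscopy. If fragments are present, hold back the oligomer figure and revalidate the first spin, remembering that extending it could remove oligomers too. If you find oligomers without fragments, multiply M, O and P by 100 and report them.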